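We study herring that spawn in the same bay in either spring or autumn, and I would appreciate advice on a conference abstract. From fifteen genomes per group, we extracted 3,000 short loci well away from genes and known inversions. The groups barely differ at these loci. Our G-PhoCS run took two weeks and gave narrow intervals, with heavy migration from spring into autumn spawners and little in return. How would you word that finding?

For now, write: "Spawning groups show high neutral gene flow, whose precise magnitude and direction remain unresolved." Narrow intervals describe only the explanation your chain settled on. With groups so alike, a fresh chain could favour the reverse, probably because extensive mixing has obscured where lineages came from.

First confirm the range. For each direction, multiply the mutation-scaled migration rate by the receiving group's θ and divide by four. If either Nm is above approximately 1, neither is dependable alone.

Next, launch at least two more chains with new seeds, in parallel to save time. Convert and show each individually, and never combine ones that conflict. Add FST as independent evidence of mixing.

If direction matters for the talk, simulate herring datasets with your sample numbers, population sizes and split time. Cover one-way and equal migration at Nm of 0.01, 0.1, 1, 2 and 10, since the boundary is only loosely known. Restore the spring-to-autumn claim only if your chains agree and repeated fits, using your settings, correctly distinguish those simulated cases.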